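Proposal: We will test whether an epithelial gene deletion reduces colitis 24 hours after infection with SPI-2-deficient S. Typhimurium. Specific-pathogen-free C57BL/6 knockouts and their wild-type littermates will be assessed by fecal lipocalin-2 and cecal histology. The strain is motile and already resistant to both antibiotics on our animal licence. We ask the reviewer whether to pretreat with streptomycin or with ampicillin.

Review: The standard objection, that separately bred lines carry different flora, is met by your use of littermates.

What remains is a choice between preparations that look interchangeable because both admit the inoculum. Each antibiotic spares its own set of residents, however, and equal colonization against those different backgrounds need not produce equal disease.

You are looking for a reduction, so your controls must be inflamed. If they sit near baseline, the knockouts have nowhere to fall, and a gene that matters could be dismissed. Streptomycin carries that risk: despite working SPI-1, a SPI-2 mutant can fill the gut while day-one lipocalin-2 stays under the 200 ng/g inflammation threshold. After ampicillin, expect values about two orders of magnitude higher. What sets off the difference is unknown, and the estimate rests on limited evidence.

Choose ampicillin for both genotypes. Give 20 mg of the sodium salt in 50 µL sterile water by gavage, once, and infect with 5 × 10^7 CFU after 24 hours. Begin with a few wild-type animals from this colony. They should show little lipocalin-2 before infection, then about 10^9 CFU/g, lipocalin-2 far above threshold and histological colitis a day later.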